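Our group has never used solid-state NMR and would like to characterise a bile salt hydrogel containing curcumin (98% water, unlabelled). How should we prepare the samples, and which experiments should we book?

Book about two days on a 4 mm magic angle spinning probe for carbon-13 work, plus an hour of solution NMR. Sensitivity is the obstacle: a rotor holds only 1 to 2 mg of your solids, so expect weak bile salt signals and probably no curcumin from the wet gel.

Bring fresh gel, a curcumin-free gel, both freeze-dried, the pure ingredients and their physical mixture. Aim for 50 to 100 mg of each powder, which means drying about 5 mL of gel. Set wet samples inside sealed rotor inserts, or centrifuge them in gently. Protect them from light, and weigh rotors before and after to catch leaks.

Start with cross-polarisation (CP) on the powders, using 10 to 12 kHz spinning, 1 to 2 ms contact and a recycle delay of 1.3 times the proton T1. Measure that first, as crystalline curcumin may relax slowly. Sharp peaks matching pure curcumin indicate crystals, while broadened or shifted ones suggest amorphous or incorporated material. Drying can itself cause either.

Then run the wet gel at about 5 kHz, well below its melting temperature, using INEPT for mobile components and overnight CP for rigid fibres. Check afterwards for expelled water. If CP is blank, try a more concentrated or frozen gel.

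Use the solution session for quantitative proton spectra in D2O, where missing intensity estimates how much of each component is immobilised.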